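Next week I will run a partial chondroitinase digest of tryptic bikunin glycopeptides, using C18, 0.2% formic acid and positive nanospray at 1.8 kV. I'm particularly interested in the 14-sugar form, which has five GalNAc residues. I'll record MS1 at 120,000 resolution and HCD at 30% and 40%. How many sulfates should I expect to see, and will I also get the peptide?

You will observe one molecule twice, before and after putting energy into it. Wherever a weakly attached group is measured that way, the two observations can disagree sharply, probably because only the second treatment supplies enough energy for rapid loss. The later one cannot tell you how much had survived until then.

Your HCD spectra will show too few sulfates, and possibly none. You could easily conclude either that the bikunin is undersulfated or that positive ionization has spoiled the experiment. How much survives the source cannot be deduced from lability alone, but for these glycopeptides under gentle spray, loss appears limited.

Expect about five sulfates on the precursor, roughly one per GalNAc, with some natural variation. This single positive run should give you both results: the peptide from HCD and the sulfate total from MS1. Fourteen sugars means four disaccharides beyond the unsaturated hexasaccharide, so subtract the peptide and 2509.7269 Da from the neutral monoisotopic mass, along with any other modifications or adducts. Divide the remainder by 79.9568. Five sulfates would leave 399.7840 Da, and the full composition should agree within 10 ppm.

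Limited loss is not zero loss, and instruments may differ. If a strong four-sulfate trace exactly follows the five-sulfate trace, it may be a source fragment. In that case, soften the source and report your present counts as minimums.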